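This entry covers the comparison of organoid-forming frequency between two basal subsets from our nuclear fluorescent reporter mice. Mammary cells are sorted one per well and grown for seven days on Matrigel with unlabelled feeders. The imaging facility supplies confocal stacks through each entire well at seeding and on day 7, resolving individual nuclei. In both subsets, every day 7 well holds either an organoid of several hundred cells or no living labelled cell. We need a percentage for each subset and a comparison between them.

These data arise when individually deposited cells either expand or die, leaving each well with a yes or no outcome. Such scores can mislead when one population makes clones too small to notice, and apparently empty wells must then be replated to find hidden colony-forming cells. Here the images resolve single cells throughout the well, and the negative wells contain no surviving mammary cells. There are no small clones to miss, so count organoids as usual.

1. Confirm from the seeding images that each well received exactly one labelled cell. Exclude missed deposits and doublets, because they would distort the frequency.
2. Code the image files before scoring, so that knowledge of the subset cannot influence the reader.
3. Mark each eligible well as positive or negative for an organoid on day 7. Keep wells whose founder died in the denominator, because failure to grow is part of what you are measuring.
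4. Divide positive wells by eligible wells for each subset in each mouse. Record both counts, since the precision of a percentage depends on how many wells lie behind it.
5. Compare the subsets within each mouse, then summarise the difference across mice with a confidence interval. Wells from one animal share a preparation, so the animal is the biological replicate.
6. Give organoid sizes separately if growth is of interest. How often cells form organoids and how large those organoids become are different properties.
7. Report the result as organoid-forming frequency under these culture conditions, and archive the stacks so that the scores can be checked. Avoid calling it stem cell frequency, because that claim requires transplantation.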